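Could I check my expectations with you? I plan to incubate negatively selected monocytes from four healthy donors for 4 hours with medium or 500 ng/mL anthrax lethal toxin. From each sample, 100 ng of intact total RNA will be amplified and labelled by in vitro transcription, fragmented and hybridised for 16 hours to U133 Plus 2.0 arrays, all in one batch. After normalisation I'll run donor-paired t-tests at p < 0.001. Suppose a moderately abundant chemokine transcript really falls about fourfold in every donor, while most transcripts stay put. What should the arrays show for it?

I'll follow the material through first. Negative selection leaves the monocytes largely free of bound antibody, but plastic, serum and trace endotoxin can all induce chemokines. Both arms share the plastic and medium, while contaminants in the toxin would alter the biology itself, and I'm already taking the fourfold fall as real.

Could amplification or hybridisation distort that fall? In vitro transcription favours 3′ ends, and biotin labelling, fragmentation and probe binding all vary with sequence. But I'm comparing the same sequence on the same probes, using equal amounts of intact RNA in one batch, so those biases largely cancel. Erasing the change would take a fourfold bias that tracked treatment in every donor, and I see no source for one. Background and cross-hybridisation do compress ratios, though only modestly for a moderately abundant transcript. With most transcripts unchanged, normalisation should preserve the difference.

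The statistics deserve more thought. Testing about 54,000 probe sets at p < 0.001 could give roughly 55 chance hits, but that doesn't alter this transcript's measured ratio. Missing the cutoff is more plausible, since four pairs require a t value above about 12.9. For a measured log2 fall of 1.6 to 2, the standard deviation of the donor differences must stay below roughly 0.25 to 0.3.

I'd therefore expect a clear decrease in all four donors, roughly three- to fourfold, or a log2 ratio of about −1.6 to −2. It should pass your threshold if the donors agree as closely as you suppose, although modest extra scatter could produce a near miss despite an obvious fall.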